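Dear colleague,

How can a measurement be too high when its blank is clean? Chemists estimate the polymer coating on carbon nanotubes from the weight that burns away. Bare tubes withstand the heat, but polyamine-coated ones probably burn with their coating and get counted as polymer. A blank cannot expose a contribution that arises only in the real sample. Keep that in mind as we turn to your project.

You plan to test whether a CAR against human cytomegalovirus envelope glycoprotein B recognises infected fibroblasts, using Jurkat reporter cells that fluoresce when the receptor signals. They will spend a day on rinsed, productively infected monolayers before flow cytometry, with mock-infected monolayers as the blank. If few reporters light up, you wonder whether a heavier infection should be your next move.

Fluorescence, like lost weight, pools everything that causes it. Your mock wells resemble the bare tubes, because they lack something that only the real sample supplies: virions bearing the antigen. A heavier infection would supply more, and you might read their effect as improved recognition of fibroblasts. Free virions do activate a CAR against the mouse virus's glycoprotein B, although for your receptor this needs checking.

You have one advantage over the chemist, in that your suspect can be tested alone. Incubate reporters for 24 hours with purified virions and no fibroblasts, starting at zero and 0.5–8 infectious units per cell. Include parental and irrelevant-CAR reporters. Fluorescence confined to your CAR would indicate virion recognition. Then stain unpermeabilised fibroblasts to find the best day for surface antigen. Since a signal that grows with dose cannot prove cell recognition, rest that claim on the staining together with specific lysis by primary T cells carrying your CAR.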